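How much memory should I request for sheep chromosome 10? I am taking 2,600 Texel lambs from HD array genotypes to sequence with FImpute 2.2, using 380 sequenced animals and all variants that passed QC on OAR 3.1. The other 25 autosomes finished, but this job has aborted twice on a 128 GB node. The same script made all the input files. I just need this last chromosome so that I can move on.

Memory is an unlikely cause, since your longer chromosomes finished. Suspect 70–74 Mb, where OAR 3.1 chromosome 10 has unusually many sequence variants and very few array markers. Routine QC leaves that combination in place, and it can bring down the full job.

Drop those four megabases from the sequenced animals, the lambs and the map, renumber the remaining markers, and retry on the same node. Describe the gap as untested in your results. This fix rests on little evidence and may vary by panel, so confirm the pattern by plotting both counts in 1-Mb windows against their chromosome medians.

Make those plots for your completed autosomes too, because similar regions can give bad genotypes without an error message. Leave them in, but flag them, including the major histocompatibility complex at roughly 25–28 Mb on chromosome 20. Also watch chromosomes 4, 7, 14 and 21 and chromosome ends.

To measure the damage, hold out sequenced Texels in five folds, mask them to HD and impute them. Doubt associations wherever a window's mean correlation with the real genotypes is under about 0.7.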